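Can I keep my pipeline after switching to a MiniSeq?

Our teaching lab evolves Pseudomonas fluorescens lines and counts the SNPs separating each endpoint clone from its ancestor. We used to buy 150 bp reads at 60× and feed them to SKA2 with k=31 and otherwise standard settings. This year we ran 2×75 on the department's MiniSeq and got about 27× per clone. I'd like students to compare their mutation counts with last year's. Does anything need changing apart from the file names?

Yes, the minimum k-mer count needs resetting, or this year's lines may seem to have evolved more slowly.

What SKA2 has to work with is k-mer coverage, whose ceiling is depth × (L−k+1)/L for reads of length L. Last year that was 60 × 120/150 = 48. Now it is 27 × 45/75, or about 16, the same as 150 bp reads at 20×. The Q20 filter takes away more. The default requirement of five copies then removes real sequence along with errors, potentially hiding most mutations. A site lost from the ancestor disappears from every student's comparison.

Have the class run `ska cov -k 31` on the read pairs for the ancestor and the weakest clones. They should examine the fit, locate the dip between the error peak and the genomic peak, and pass that count to `ska build --min-count`. Something near 3 is plausible, though I am extrapolating from longer reads. To check, see whether `ska nk` totals approach genome length and whether conclusions hold at adjacent thresholds. Some SNPs will still be missed, so verify small differences between years by read mapping.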